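At the bottom membrane of a cell lining a blood vessel, the protein DLC1 can stop the signal Rho from switching on. Grind up the cell, however, and active Rho from other regions obscures the inhibition.

Honey bees offer a stronger version. When they spend equal time in blue and ultraviolet light, most still visit blue first, probably offset by longer visits to ultraviolet. In each case, aggregation flattens a real difference.

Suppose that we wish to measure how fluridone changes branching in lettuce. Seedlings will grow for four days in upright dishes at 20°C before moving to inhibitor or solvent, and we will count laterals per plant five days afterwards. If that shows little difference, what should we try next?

This count aggregates root that preceded the inhibitor with root that followed, so a change in either may be watered down, like the membrane signal, or counterbalanced, like the bees' first visits. Lettuce would then be mislabelled as unresponsive. The cell example suggests examining just one region, perhaps the new growth, but the bees warn that both components may matter.

They do in Arabidopsis, where transfer to fluridone increases lateral number on the earlier root, apparently through a temporary auxin rise, and decreases it on the later root. New growth alone misses the increase. To learn whether lettuce behaves similarly, repeat with tips marked at transfer and daily photographs. Compare counts and lengths with controls zone by zone, starting with days three and four and adjusting to lettuce's pace.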